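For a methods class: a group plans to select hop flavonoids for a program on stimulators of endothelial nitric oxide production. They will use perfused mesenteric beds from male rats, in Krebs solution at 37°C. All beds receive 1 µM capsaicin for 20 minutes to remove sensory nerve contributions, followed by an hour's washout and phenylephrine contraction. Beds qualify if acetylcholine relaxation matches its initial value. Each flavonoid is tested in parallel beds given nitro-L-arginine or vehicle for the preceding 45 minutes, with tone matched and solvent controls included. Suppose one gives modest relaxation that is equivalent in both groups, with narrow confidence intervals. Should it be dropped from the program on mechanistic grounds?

Equivalent relaxation with narrow intervals means I can't blame low power. Matched tone deals with the extra constriction caused by NO synthase inhibition, and the solvent controls deal with vehicle relaxation. Forty-five minutes of nitro-L-arginine should be ample at a conventional concentration. So the relaxation seen in these beds probably doesn't need NO. Dropping the compound, though, requires that the beds could have shown an NO response if it had one.

Every bed has first been exposed to capsaicin. It silences sensory nerves by activating and desensitizing TRPV1, but it reaches that channel on any cell that carries it, and the perfusate bathes the endothelium directly. As I recall, endothelial TRPV1 has been linked to calcium entry and NO synthase activation in mesenteric arteries, although its functional importance is disputed. Twenty minutes at 1 µM could desensitize that route, and I can't assume an hour's washout restores it when the protocol relies on the neuronal effect lasting.

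Does the acetylcholine check cover this? It argues against general endothelial damage, but acetylcholine acts through muscarinic receptors and needs no TRPV1. In this bed, much of its effect also comes from endothelium-dependent hyperpolarization. It could therefore be perfectly preserved after the loss of a TRPV1 route to NO.

I don't know that this flavonoid uses that route, but plant phenolics commonly modulate TRP channels, so it is a reasonable possibility. If it does, both groups would have lost the NO component before testing, leaving the same modest residual relaxation. That is exactly the result described, and tighter intervals cannot distinguish the two explanations.

I would repeat the inhibitor comparison for this compound in beds never given capsaicin, using a CGRP receptor antagonist to limit the main sensory dilator contribution. If relaxation is still insensitive to nitro-L-arginine, dropping it is reasonable. Dropping it now risks discarding an NO stimulator whose pathway the pretreatment disabled.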